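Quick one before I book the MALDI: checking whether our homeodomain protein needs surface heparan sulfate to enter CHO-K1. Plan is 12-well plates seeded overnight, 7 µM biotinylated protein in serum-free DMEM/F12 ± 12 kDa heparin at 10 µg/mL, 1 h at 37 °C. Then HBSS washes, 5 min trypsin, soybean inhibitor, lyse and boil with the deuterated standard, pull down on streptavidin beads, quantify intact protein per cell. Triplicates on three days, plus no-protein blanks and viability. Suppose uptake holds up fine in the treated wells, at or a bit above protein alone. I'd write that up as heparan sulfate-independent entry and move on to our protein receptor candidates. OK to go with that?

The measurement itself looks well protected. Surface-bound protein could pass for uptake, but trypsin should cleave it, and you count only the intact mass. Boiling limits degradation after lysis, and adding the deuterated standard before the pull-down corrects for recovery and ionisation. Your viability check covers gross membrane damage.

The harder question is whether there is enough heparin to compete. At 12 kDa, 10 µg/mL is about 0.83 µM, against 7 µM protein, so you have roughly eight proteins per chain. A chain that size has about 20 disaccharides and, as a rough estimate, might hold three to five homeodomains. Even with tight binding, that leaves around 3 to 4.5 µM protein free to engage the cell surface. The dose is a familiar one for blocking nanomolar ligands, but here the protein would probably saturate the competitor.

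You might still expect a partial drop, but only if uptake tracks free concentration. If entry is near saturation, halving the free protein could change very little. Heparin chains crowded with protein can also form complexes that settle onto cells, get internalised or partly resist trypsin, which could put the signal slightly above control, though some labs see inhibition rather than a boost even at low heparin doses. Your anticipated result could therefore arise even if entry depends entirely on heparan sulfate.

I wouldn't read that outcome as independence, and I'm fairly confident the risk of a false negative is substantial, although the binding capacity is only an estimate. Before booking the MALDI, make one change: run the same assay on heparan sulfate-deficient pgsD-677 cells alongside CHO-K1, which tests the requirement directly without relying on competition. If uptake holds in the mutant, heparan sulfate is probably dispensable at 7 µM and the receptor candidates are a reasonable next step. If it falls, keep heparan sulfate in your model.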